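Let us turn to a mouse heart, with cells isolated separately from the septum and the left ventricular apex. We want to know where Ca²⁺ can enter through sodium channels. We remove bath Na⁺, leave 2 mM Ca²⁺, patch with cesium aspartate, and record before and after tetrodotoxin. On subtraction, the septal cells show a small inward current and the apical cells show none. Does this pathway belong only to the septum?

Ordinarily we would call that difference Ca²⁺ current, but it also contains Cs⁺ leaving through the same sodium channels. Tetrodotoxin stops both flows, so subtraction returns their sum. At the apex, the efflux can hide the influx completely. Potassium permeates too, so it offers no escape.

Instead, fill your pipette with impermeant N-methyl-D-glucamine at 150 mM, plus 4 mM Mg-ATP and 5 mM EGTA, brought to pH 7.3 with HCl. Repeat the subtraction in both regions with identical solutions. Expect an apical inward current to emerge, though smaller than the septal one.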